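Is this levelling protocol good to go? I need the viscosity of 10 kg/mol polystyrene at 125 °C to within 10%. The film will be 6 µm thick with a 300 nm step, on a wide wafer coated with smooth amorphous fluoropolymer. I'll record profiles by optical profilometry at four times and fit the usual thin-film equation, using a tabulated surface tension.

The thing to examine is what your fit takes for granted, namely no slip at the substrate. A model that omits one source of motion attributes it to another, so sliding would appear as reduced viscosity.

That requires a slip length b that is appreciable beside the thickness h₀, since the error factor is about 1 + 3b/h₀. On your coating it often is. Polystyrene above roughly 100 kg/mol has b near 300–350 nm even in slow levelling, a plateau that scales as monomer size times monomers between entanglements. A 200 nm film of it would read about six times too low.

Your chains are short, however, with b around 30 nm, and your film is 6,000 nm thick. The factor is 1.015, well inside your tolerance. Run the protocol as written and use the no-slip fit.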